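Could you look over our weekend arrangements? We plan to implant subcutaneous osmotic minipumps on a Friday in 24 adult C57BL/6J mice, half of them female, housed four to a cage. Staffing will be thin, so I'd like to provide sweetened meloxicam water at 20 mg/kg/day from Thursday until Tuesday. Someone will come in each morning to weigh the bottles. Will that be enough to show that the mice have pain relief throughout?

Most people would start with those bottle weights, but even perfect intake would leave two problems. At that dose, plasma meloxicam is within or above the estimated therapeutic range in the morning and beneath it late in the light phase. We don't know whether pain breaks through then, since the range is taken from dogs and cats.

More seriously, five days inflames the stomach and small intestine in both sexes. Among healthy females, expect about one in four to lose 10–20% of their weight and around one in ten to need euthanasia with severe intestinal lesions and peritonitis, even with fluid support. Safety after implantation hasn't been demonstrated.

Take this plan to your veterinarian.

1. Pilot carprofen in the water, because its levels fluctuate less. Operate on a Monday so that people are present.
2. Weigh each animal beforehand and every day afterward. A shared bottle can't tell you which mouse is struggling.
3. Once a full day of dosing has passed, measure plasma drug in a few mice of each sex around lights-on and just before lights-off. Change course if evening levels are low or weight drops markedly, even if you suspect the surgery is responsible. Remember to subtract the pump's weight.
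4. Check grimacing, posture and guarding of the pump pocket morning and evening, with rescue analgesia ready. I can't promise that carprofen will control pain better.
5. Examine the stomach and small intestine when the pilot ends, including in mice whose weight held.

Please don't swap the bottles for a weekend of meloxicam shots. Repeating 10–20 mg/kg can ulcerate the stomach or kill, and I can't offer a proven lower-dose schedule. One subcutaneous 5 mg/kg dose on Friday holds levels for only up to six hours, and you would still have to verify relief.

Postpone Friday surgeries until carprofen passes the pilot and someone is assigned to assess each mouse over the weekend.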